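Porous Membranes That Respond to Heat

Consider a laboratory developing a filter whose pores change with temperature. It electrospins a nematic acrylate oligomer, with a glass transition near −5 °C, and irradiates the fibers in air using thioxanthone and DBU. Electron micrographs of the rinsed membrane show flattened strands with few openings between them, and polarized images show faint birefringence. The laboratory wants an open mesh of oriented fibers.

Such a membrane looks melted, which invites cooling. Yet these fibers cannot vitrify at room temperature. They keep spreading and relaxing until a network forms, and cooling may delay that moment.

The first adjustment is therefore to warm the collector to about 50 °C, staying below the clearing point of the uncured material. An infrared lamp does this while the chamber remains near 26 °C. Both shape and orientation can improve, apparently because curing accelerates more than relaxation does.

The formulation should also favor prompt gelation. Suitable starting values are 8–16% thioxanthone and 12–20% DBU on oligomer mass, under 0.4 W/cm² of 365 nm light. Short precursors branched with a tetrathiol provide spinnability while keeping reactive ends plentiful.

The size of the benefit is unknown, and it may be absent in materials that land glassy, clear at low temperatures or already cure quickly under nitrogen. To verify it, prepare membranes with and without heating, extract them in dichloromethane, and repeat both kinds of microscopy. Open pores alone do not prove molecular alignment.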